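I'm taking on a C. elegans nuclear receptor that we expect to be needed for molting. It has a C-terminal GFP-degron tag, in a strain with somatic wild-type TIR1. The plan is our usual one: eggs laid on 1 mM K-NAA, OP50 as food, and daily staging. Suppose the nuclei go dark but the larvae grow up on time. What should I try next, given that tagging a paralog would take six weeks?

Going after the paralog would assume that the first protein had been put out of action, on the strength of one compound at one dose. Any induced knockdown can look complete without being complete where it counts, because detection has a floor and I never watch every cell.

Dark nuclei on K-NAA could thus send me off for six weeks to explain a redundancy that doesn't exist. Raising the dose is sensible, although the evidence that 4 mM reveals more than 1 mM concerns IAA. And dose isn't the whole matter. At the same 4 mM, one auxin can arrest larvae while the other lets them reach adulthood. The reason is unknown, the stronger one varies with the target, and the speed of GFP loss is no guide.

My next experiment, then, is the same strain on 4 mM IAA and, separately, 4 mM K-NAA. Their controls are 1% ethanol, to match a 400 mM IAA stock, and plain medium. I'll run the TIR1-only parent throughout, stage at least 100 synchronized animals per condition until day four, and check depletion in several tissues. I'll examine adult gonads too, since reaching adulthood can hide a defect. If either auxin reproducibly arrests only the tagged strain, I have my requirement. If both give depletion and normal growth, I'll confirm with a null allele before tagging anything else.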